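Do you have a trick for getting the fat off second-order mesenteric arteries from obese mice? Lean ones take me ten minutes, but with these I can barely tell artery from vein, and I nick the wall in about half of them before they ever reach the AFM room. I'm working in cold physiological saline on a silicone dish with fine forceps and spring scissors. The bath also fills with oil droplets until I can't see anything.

Pin the mesentery under gentle tension and remove the fat as a sleeve, cutting the connective tissue that tethers it to the artery. Picking at it bursts adipocytes, which is where your oil comes from.

1. Fan out the gut loop in a deep dish, with the fat fully submerged.
2. Trace outward from the superior mesenteric artery. The artery is narrower, thicker walled and holds its shape, while the vein collapses easily. Leave the blood in for contrast and light from the side.
3. Open the fat on the vein's side, so that slips hit the vessel you don't need.
4. Lift the fat away and snip parallel to the artery, only where you can see both tips. Hold the artery by an end you'll discard.
5. Clean only the few millimetres you need, then transfer to a fresh dish.

For the oil, trickle cold saline in while aspirating from the surface, or overflow the dish into a tray. Do this before lifting the artery out, or it will carry a film to your AFM probe.

If the sleeve won't separate, cut out the whole bundle, pin both ends in clean saline and peel the vein away first. Take two or three spares, and treat lean controls identically, including time in the cold.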